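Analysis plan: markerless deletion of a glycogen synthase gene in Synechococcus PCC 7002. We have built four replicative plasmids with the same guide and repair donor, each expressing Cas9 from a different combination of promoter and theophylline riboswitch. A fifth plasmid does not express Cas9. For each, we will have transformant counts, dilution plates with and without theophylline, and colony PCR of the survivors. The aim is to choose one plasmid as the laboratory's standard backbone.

In a cyanobacterium with several chromosome copies, colony counts reflect two separate demands: Cas9 must stay low enough for transformants to grow, then rise enough to cut every copy. Ranking by transformant count alone would reward plasmids too weak to edit.

We will therefore assess each design as follows.

1. Compare uninduced transformants with the no-Cas9 control. A shortage suggests leak.
2. Divide induced by uninduced counts, correcting for dilution, to obtain survival. Little killing relative to the control suggests weak cutting or escape mutations.
3. Score green survivors for loss of the wild-type allele.
4. Among designs giving ample transformants and heavy killing, rank by yield, which is survival multiplied by the fraction edited.

The panel must include a strong promoter with a tight switch. Our reference will be Ptrc, its 5′ UTR, the constant region and riboswitch B, induced with 0.25 mM theophylline. Its support is limited and comes from Synechocystis, so this comparison will decide the backbone. Before adopting PnrsB-driven, LVA-tagged MazF for curing, we will check that our host supplies the necessary nickel regulation.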